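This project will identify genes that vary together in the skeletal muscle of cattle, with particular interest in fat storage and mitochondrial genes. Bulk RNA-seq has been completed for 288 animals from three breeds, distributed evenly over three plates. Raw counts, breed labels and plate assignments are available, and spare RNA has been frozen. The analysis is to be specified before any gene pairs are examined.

Many genes' read counts are not proportional to library size. A gene with log-scale slope b against the scaling factor retains slope b−1 after normalization, and these leftover trends can manufacture or mask strong correlations. We will therefore test individual genes, whatever the PCA shows.

**Diagnosis.** We will calculate L, the log total of filtered raw counts, and each normalized gene's Spearman correlation with it. Without dependence, about 95% should lie within ±2/√n, here ±0.12. We will inspect both tails and repeat the test within plates, using each plate's n. For priority pairs, we will plot both genes against L and compare rAB with (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. If dependence is negligible, ordinary scaling will stand.

**Correction.** Otherwise, we will apply RUV-III with pseudo-replicates.

1. Within each breed and plate containing at least 12 animals, we will average the three largest libraries and, separately, the three smallest. These two pseudo-samples form one set. We will build analogous sets across plates if plate variation needs removal.
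2. We will select control genes that reflect technical variation but little biology, starting with housekeeping genes.
3. Using log raw counts, we will subtract each set's mean from its pseudo-samples. The top k right singular vectors of this pseudo-sample-by-gene matrix will form the rows of α.
4. With Y the sample-by-gene log counts, Yc its centred control columns and αc the control columns of α, we will estimate W = Yc·αcᵀ(αc·αcᵀ)⁻¹ and correlate genes in Y − Wα.

**Verification.** We will choose the smallest k that removes the dependence while preserving breed differences and known co-expression. Key pairs will be remeasured by qPCR, and cell composition will be examined separately.

**Limits.** RUV-III has not been shown to outperform per-gene regression on L, so we will run both and compare. Either can remove biology confounded with library size.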